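A faint blot seems to say that an engineered cell line has failed. Yet cells given an extra gene for the clock repressor CRY1 can hold less total CRY1 while repressing its targets more strongly, possibly through feedback. Screening for abundance would discard them.

Proton currents in tiny tumour immune cells invite a similar mistake. Leak distorts their apparent reversal voltage, so standard acceptance criteria would probably exclude many real recordings. Both screens test a feature that success doesn't guarantee.

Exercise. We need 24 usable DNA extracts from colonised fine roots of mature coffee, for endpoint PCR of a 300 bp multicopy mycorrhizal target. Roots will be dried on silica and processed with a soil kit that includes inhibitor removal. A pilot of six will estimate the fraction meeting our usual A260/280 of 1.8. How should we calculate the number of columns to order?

Solution. The calculation equates passing a screen with working, and wherever working samples can fail that screen, the success rate comes out too low. The ratio corresponds to blot intensity or reversal voltage, because these phenolic-rich roots yield ultraviolet absorbers that needn't hinder amplification. The pilot could score zero, suggesting that no number of columns would suffice.

Such kit extracts can give the band at A260/280 near 1.1 and A260/230 near 0.3. Switching to CTAB can slightly improve those figures and still give blank lanes. Since the evidence is narrow, measure your own rate by PCR. Dilute all six to a nominal 20 ng/µL, accepting that the readings are probably high, and amplify 2 µL in 25 µL for 35 cycles beside a no-template control. Divide 24 by the fraction giving a distinct 300 bp band, and order that many columns plus a few spares.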